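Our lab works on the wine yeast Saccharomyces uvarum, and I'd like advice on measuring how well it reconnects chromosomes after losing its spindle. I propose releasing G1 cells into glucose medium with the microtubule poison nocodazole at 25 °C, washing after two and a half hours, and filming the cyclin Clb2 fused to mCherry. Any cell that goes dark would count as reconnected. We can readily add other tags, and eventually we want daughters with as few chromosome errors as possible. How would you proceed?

First test whether going dark means what you need it to. It shows that APC/C, the enzyme initiating cyclin destruction, is working. In W303 Saccharomyces cerevisiae washed after three hours of nocodazole in raffinose/galactose, upwards of half the cells that finish degrading Clb2 start while Mad2, a checkpoint protein, still forms the foci typical of unattached chromosomes. Your species and conditions differ, but similar behavior would inflate your recovery count.

1. Tag Mad2 with GFP. Follow both colors from G1 to division, with and without drug, starting with 11 Mad2 slices spaced by 0.3 µm.
2. Find the beginning of sustained Clb2 loss after background correction and smoothing. Keep separate totals for arrested cells and incomplete degradation.
3. Run the Mad2 images through deconvolution, maximum projection and a Laplacian-of-Gaussian spot filter. Save each cell's highest value per frame.
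4. Divide the value at degradation onset by the highest from the first 20 minutes, in G1. Ratios above 1.1 indicate foci.
5. Vary the cutoff and frame a little. Should the verdict reverse, or untreated cells score positive, recalibrate or add a marker for kinetochores, where chromosomes attach.
6. Use Clb2 as your recovery measure if foci arise in arrest and disappear before onset. If they regularly remain in treated cells alone, judge cells individually and measure missegregation with a fluorescent chromosome tag.

If errors prove common, first try extra Mad2. In W303, one GAL1-driven copy reduces missegregation when raffinose cultures receive 2% galactose an hour before G1 release. You would have to leave glucose and score segregation, since the excess obscures foci. The APC-A mutation, which weakens binding of the activator Cdc20, also helps W303, but can leave some 40% of nuclei undivided. Both delay exit from mitosis, and neither promises error-free daughters.

*"Does anyone know why the cyclin goes while Mad2 is still there?"*

The cause is unsettled. The leading idea is that cells slip out of arrest incompletely attached, although some spots may simply linger or be unrelated. Build the two-color strain and run the check before counting recoveries.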